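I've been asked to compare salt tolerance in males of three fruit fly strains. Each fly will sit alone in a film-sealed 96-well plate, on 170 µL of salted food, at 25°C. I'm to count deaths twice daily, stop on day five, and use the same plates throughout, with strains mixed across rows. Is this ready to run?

Three different strains get one housing routine. Whenever unlike subjects share a setting, whichever it suits least can look worse than it is. For flies in sealed wells, that's a real problem in lifespan work: some strains die early on weekly plate changes, probably because of condensed droplets, and do better when moved every 2–3 days. Could I mistake such deaths for salt sensitivity?

That trouble belongs to assays that keep flies in wells for weeks, though. Mine stops on day five, and stress assays of up to about ten days can be run without any transfer. I'll pour the food, let it cool and its surface dry as usual, load the flies, and keep them in those plates to the end.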